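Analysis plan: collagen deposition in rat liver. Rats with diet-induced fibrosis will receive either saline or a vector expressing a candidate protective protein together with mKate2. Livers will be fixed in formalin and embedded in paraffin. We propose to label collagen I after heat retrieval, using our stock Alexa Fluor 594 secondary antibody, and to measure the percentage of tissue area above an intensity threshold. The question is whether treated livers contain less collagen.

The proposed secondary antibody will be changed before staining begins. In mouse lung, mKate2 remains clearly fluorescent after formalin fixation, embedding and dewaxing, and Texas Red filters collect it along with Alexa Fluor 594. Rat liver and heat retrieval are different conditions, so we will plan for interference and check its extent.

Leaving autofluorescence aside, a shared channel would give:

Measured area = collagen stain area + reporter area above threshold − their overlap.

Only treated rats would receive the extra area, which could conceal a real reduction in collagen. A higher threshold would not separate signals of similar brightness, and masking reporter cells could discard real stain.

1. We will leave the Texas Red channel to mKate2 and try Alexa Fluor 647, excited near 640 nm, for collagen I.
2. We will cut control sections from vector and saline livers, matching diet, fixation and degree of injury as closely as possible, because injury can alter autofluorescence.
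3. Both sets will pass through the whole protocol, including heat retrieval, with all antibodies omitted.
4. We will image them in both channels at the planned exposures and thresholds, with identical display settings.
5. A channel will count as usable when neither set exceeds threshold. Signal in vector livers alone will be attributed to the reporter. Signal in both sets will be treated as autofluorescence and addressed before that channel is measured.
6. We will fix the collagen threshold against both controls and apply it unchanged to every animal.
7. For each rat, we will calculate 100 × collagen-positive area ÷ tissue area, and then compare the groups.

Any slide already stained with Alexa Fluor 594 that also shows reporter signal will be replaced with a fresh section. The primary outcome will be collagen area measured with Alexa Fluor 647.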